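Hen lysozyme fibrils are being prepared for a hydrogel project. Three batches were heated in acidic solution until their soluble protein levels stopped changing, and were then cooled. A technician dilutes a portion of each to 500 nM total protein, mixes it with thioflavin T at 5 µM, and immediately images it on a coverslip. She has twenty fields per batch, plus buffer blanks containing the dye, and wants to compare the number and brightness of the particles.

Most people would simply count the stained spots and compare their background-corrected intensities, and that is the right approach here. The reason emerges from how a count arises.

The expected count is C = N × q, where N is the number of particles that the sample supplies to a field and q is the probability of seeing each one. Dye always influences q. It can also influence N if it accompanies the protein during assembly. For example, 10 µM ThT can inhibit dilute full-length p53 from aggregating, which is why live experiments start at 1 µM and use as little as detection permits.

In this case, the fibrils were complete before the dye was added, and imaging followed immediately. The tenfold excess of dye had no opportunity to affect their growth. With matching preparation and similar detectability, q cancels between batches, giving C₁/C₂ ≈ N₁/N₂. The ordinary analysis can proceed.

1. Retain 5 µM ThT for all batches. Keep dilution, pipetting, settling time and illumination alike, so that handling losses and visibility are comparable.

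2. Bandpass filter the images to locate particles. Set one detection threshold using the blanks and apply it everywhere.

3. Count particles in each field, average the counts within each batch, and subtract the mean blank count.

4. Return to the unfiltered images to measure brightness. A pixel of intensity I contains background B, so its signal relative to background is (I − B)/B. Add these values over each particle's pixels.

5. Compare the mean counts and the brightness distributions. Fields on one coverslip reveal only sampling variation, so repeat the dilution and mounting to estimate handling error.

6. Report the results as relative particle numbers and intensities. If fibril yield is also needed, subtract each batch's measured soluble concentration from its initial protein concentration.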